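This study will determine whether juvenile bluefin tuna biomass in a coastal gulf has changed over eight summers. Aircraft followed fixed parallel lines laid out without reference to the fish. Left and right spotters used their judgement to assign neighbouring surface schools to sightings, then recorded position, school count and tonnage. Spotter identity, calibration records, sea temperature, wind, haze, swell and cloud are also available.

**Primary diagnostic.** We will first plot total schools and total biomass by equal-width distance band, pooled and annually, alongside sighting counts and schools per sighting. Only the totals will govern model choice. Splitting close patches and lumping distant ones imitates size-biased detection, so even a well-fitting detection function with a size covariate could overstate biomass. Transect bootstraps will show whether noise could conceal a decline.

**Estimator.** If totals are flat to distance w, density will be ΣB/(2wL), using biomass within the strip and searched length L. We will bootstrap intervals and repeat with narrower strips. If totals decline, we will reduce w or model detection, preferably of individual schools.

**Standardization.** Log-link models will describe biomass per sighting (gamma) and sighting counts (Tweedie, offset by log effort and log calibrated spotter efficiency). We will select weather terms by AIC and check simulated residuals. Predictions at common conditions will be multiplied and summed with area weights, propagating both uncertainties.

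**Interpretation.** Lacking validation against true abundance, we will report a relative index.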